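A thin section along the axis of a gerbil cochlea catches only a few inner hair cells. It is therefore easy to miss that a vector with a supposedly neuron-specific promoter can label most of them after injection into newborns, possibly because the local dose is high.

In the brown fat of cold-exposed mice, the macrophage marker F4/80 also stains dendritic cells. These probably supply most of the division credited to macrophages. In both tissues, a label trusted from other settings takes in a second population.

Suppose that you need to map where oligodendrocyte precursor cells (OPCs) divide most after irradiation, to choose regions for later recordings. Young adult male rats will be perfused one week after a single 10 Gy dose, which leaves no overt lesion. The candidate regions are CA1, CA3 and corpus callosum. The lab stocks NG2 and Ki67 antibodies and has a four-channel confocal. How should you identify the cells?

Here too, one label could end up defining a cell type in disturbed tissue, and whatever else carries it would join the count. NG2 corresponds to the promoter or F4/80, and microglia to the hair cells or dendritic cells. Your map could overstate OPC division unevenly, probably most in gray matter, where dividing OPCs are sparse.

Dividing microglia can label for NG2 and remain branched in intact tissue, and they increase about eightfold under these conditions. Shape and distance from vessels therefore cannot establish that a cell is an OPC.

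1. Stain Ki67, NG2 and the microglial marker Iba1 together in irradiated rats and age-matched shams.
2. Collect stacks at 0.5 µm steps, accepting only labeling that surrounds the Ki67+ nucleus.
3. Score all Iba1+ cells as microglia or macrophages, and nonvascular NG2+/Iba1− cells as presumptive OPCs.
4. Check in extra sections that nearly all NG2+/Iba1− cells express PDGFRα.
5. Map both dividing populations per cubic millimeter in each region.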